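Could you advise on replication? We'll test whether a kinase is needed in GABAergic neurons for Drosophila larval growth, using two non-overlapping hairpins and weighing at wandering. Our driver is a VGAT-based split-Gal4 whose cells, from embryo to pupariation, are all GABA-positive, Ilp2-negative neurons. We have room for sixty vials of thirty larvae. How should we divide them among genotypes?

Off-target knockdown is the obvious concern, and your two independent hairpins address it. The allocation depends more on whether the tool that selects your cells can be trusted to identify them. If it reaches a second population, effects arising there get misassigned.

That is the danger with ordinary VGAT-Gal4 and Gad1-Gal4. Their larval patterns differ and are only partly GABAergic, and the former includes the growth-regulating insulin-producing cells. Even with matching phenotypes and normal insulin signalling, those cells need testing and subtracting.

But the error requires unintended cells within the pattern, and your independent markers exclude them throughout growth. You need no vials for subtraction. Use five genotypes: the two knockdowns, the driver alone and each hairpin alone. Give each twelve vials, spread over three independent rounds of crosses. Weigh the sexes separately, and treat the vial as the replicate.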